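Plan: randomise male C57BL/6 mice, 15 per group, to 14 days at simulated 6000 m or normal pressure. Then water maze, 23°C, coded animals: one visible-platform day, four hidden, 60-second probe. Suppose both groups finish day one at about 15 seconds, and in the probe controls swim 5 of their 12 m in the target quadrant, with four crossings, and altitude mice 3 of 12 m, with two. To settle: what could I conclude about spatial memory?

The water maze measures memory through swimming. A mouse that has learned the platform's position from room cues concentrates its search there once the platform is removed, whereas one searching without that knowledge puts about a quarter of its path in each quadrant. The visible-platform day checks that it can see, swim and is motivated to escape.

Two weeks of hypoxia could leave mice weaker, and a slow swimmer would take longer to escape and make fewer crossings even with intact memory. For that to explain my result, the altitude mice would have to cover less water. Both groups swim 12 m in 60 seconds, or 20 cm/s, and both reach the visible platform in about 15 seconds. The share of the path in the target quadrant is also independent of distance covered. Swimming ability therefore doesn't account for the difference.

Controls put about 42% of their path in the target quadrant, well above chance. Altitude mice put 25% there, exactly chance, and cross the platform site half as often over the same distance.

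Provided the difference holds up against the variation among the 15 mice per group, I could conclude that 14 days at simulated 6000 m impairs spatial learning and memory in these males, leaving no preference for the trained quadrant. Since exposure precedes training, I'd use the hidden-platform learning curves to help judge whether they failed to learn the location or failed to retain it.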